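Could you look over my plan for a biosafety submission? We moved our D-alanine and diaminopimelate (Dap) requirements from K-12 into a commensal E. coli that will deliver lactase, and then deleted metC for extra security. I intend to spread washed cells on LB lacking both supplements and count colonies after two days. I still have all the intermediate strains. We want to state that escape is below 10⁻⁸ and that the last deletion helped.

Add an osmoprotective medium before making either claim. LB can miss most D-alanine escapees, probably because their weak walls rupture, and it can credit a deletion with a benefit that vanishes when those cells survive.

1. Sterilize two solutions separately: 75 g/L brain-heart infusion plus 20 g/L agar, and 200 g/L sucrose plus 10 mM magnesium sulfate. Mix equal volumes.
2. From this and from LB, pour complete plates (200 µg/mL D-alanine, 50 µg/mL Dap), plates missing each supplement, and plates missing both. Single omissions matter because a new background or a metC deletion can raise Dap escape.
3. Spread the same washed, independent cultures of the final strain and its parent on everything. Count at 37°C until no new colonies emerge, and verify them on their original selective medium.
4. Divide verified escapees by viable cells plated. For blank plates, the 95% upper bound is three over that cell number, so plate more than 3 × 10⁸ per selective condition.

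Submit frequencies and strain ratios with confidence intervals for both media, and judge your target against the less favorable medium.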